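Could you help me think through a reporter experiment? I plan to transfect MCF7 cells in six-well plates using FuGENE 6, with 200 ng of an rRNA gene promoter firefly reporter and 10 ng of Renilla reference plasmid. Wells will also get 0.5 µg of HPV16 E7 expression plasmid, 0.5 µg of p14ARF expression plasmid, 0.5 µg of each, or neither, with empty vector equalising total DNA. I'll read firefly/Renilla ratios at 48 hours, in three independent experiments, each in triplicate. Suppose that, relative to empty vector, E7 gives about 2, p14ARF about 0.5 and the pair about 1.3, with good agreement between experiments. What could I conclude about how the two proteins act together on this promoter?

The useful comparison is with what the proteins would do independently. If their fold effects simply multiplied, the pair would give 2 × 0.5 = 1.0, whereas if their changes from baseline added, it would give 1.5. Your 1.3 lies between these. Put another way, p14ARF lowers activity by 50% alone and still by 35% with E7 present. Testing the interaction on log ratios, with the three experiments as replicates, would show whether that weakening is reproducible, although it would not identify a mechanism.

You could conclude that E7 stimulates the reporter, p14ARF represses it, and together they largely offset each other. These numbers would not establish that E7 specifically disables p14ARF.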